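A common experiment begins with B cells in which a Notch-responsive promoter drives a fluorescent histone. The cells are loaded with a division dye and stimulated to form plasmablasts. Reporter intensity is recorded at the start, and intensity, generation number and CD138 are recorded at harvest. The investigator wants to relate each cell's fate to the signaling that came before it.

Let a founder have background-subtracted fluorescence F0. Equal partitioning, with no synthesis or loss, gives F = F0/2^n after n divisions. Now let s be the fraction of inherited protein that escapes removal, and A the surviving signal from new synthesis. Then F = sF0/2^n + A.

Multiplying F by 2^n recovers signaling history only if s is 1, A is negligible and F0 faithfully reflects earlier signaling. Yet around half of marginal zone founders are dim while rich in Hes1, and they appear more inclined to differentiate. At fixed n, reporter-low cells also grow more frequent with CD138. The equation shows that lower F0, s or A could each produce this trend.

To separate them, first bin one generation by CD138 and compare dim fractions. Then fix F0 by culturing sorted bright and dim founders apart, checking Hes1 in both. For each bin, compute R = 2^n × F/F0, using generations predicted to exceed background. R below 1 suggests extra loss, and R above 1 suggests synthesis, although the two can cancel. This is a proposed control, and accelerated loss remains unproven.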